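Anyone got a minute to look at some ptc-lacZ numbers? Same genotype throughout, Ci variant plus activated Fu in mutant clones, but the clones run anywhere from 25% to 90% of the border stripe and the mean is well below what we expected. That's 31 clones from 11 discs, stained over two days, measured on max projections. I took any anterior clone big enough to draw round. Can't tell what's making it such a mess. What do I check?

My first suspect is clone position. Clones near the border can overlap the endogenous stripe, while those in the hinge or notum often respond less than pouch clones and drag the mean down. You can check most of this with the stacks you have.

1. Plot each value against position. Keep pouch clones clear of the stripe, and exclude those at the dorsoventral boundary, where ptc-lacZ dips.
2. Remeasure on a few slices through the nuclei, averaging the same number for clone and stripe. Max projections favour bright noise and can include peripodial cells.
3. Plot against clone size. Small outlines pick up neighbouring cells, so set a minimum of about 20 cells and draw inside the edge.
4. Group by disc and staining day. Subtract far anterior background from both clone and stripe, use each disc's own stripe, and check for saturation. If whole discs fall into high and low groups, check that they all express Fu and carry the same Ci dose.

Fix these rules before remeasuring, ideally with the lacZ channel hidden while you choose clones. Average within discs, so your n is at most 11.

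If the spread tightens but the mean stays low, the variant may really respond weakly. Test that against wild-type Ci plus Fu and the variant without Fu, stained together, with about ten discs each. If your clones lack Cos2 and the variant has lost Fu phosphorylation sites, Fu can even lower its activity, so also test it in smo clones that keep Cos2.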